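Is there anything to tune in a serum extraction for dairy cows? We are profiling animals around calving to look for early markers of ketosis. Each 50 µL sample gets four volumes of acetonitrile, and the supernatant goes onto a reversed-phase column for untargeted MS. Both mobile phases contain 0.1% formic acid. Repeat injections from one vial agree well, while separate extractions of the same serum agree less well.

Try acidifying the serum itself to 1% formic acid by volume, before adding solvent. Acid probably frees metabolites from albumin and other carriers that would otherwise drag them into the pellet. Your mobile phase cannot do that job, because the pellet has already been discarded, and acid added to the supernatant is equally late.

The volume to add is the sample volume divided by (stock percentage − 1). With a 10% aqueous stock, your 50 µL needs 5.6 µL. Do not copy the 0.1% from your eluents: the benefit arrives at about 1%, and going up to 5% adds nothing.

Vortex, keep the time on ice brief and uniform, then mix in 220 µL of cold acetonitrile. Chill and centrifuge as usual, giving blanks and controls the same treatment.

Signal should rise in both ion modes, with replicates tightening mostly in positive mode. Support comes from one laboratory and the mechanism is unconfirmed, so compare at least five extractions per method on pooled cow serum. Check intensities, coefficients of variation and key analytes, since some amino acids can drop. Then use one method throughout.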